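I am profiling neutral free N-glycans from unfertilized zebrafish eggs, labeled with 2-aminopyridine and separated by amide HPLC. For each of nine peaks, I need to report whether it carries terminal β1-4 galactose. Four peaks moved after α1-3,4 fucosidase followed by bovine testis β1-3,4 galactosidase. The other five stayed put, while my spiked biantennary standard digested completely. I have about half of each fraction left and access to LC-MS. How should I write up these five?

The usual approach is to score unshifted peaks as negative, but here that can miss glycans that end in β1-4 galactose on every antenna. Zebrafish can add an extra β1-4 galactose to the galactose of Lewis x. This cap resists the bovine enzyme and also protects the antenna's fucose from your fucosidase. Your standard only proves activity on galactose attached to GlcNAc.

For now, call all five "resistant, unresolved," and work through these steps.

1. Get compositions by LC-MS. For your label, [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.
2. Flag hexoses beyond three core mannoses and one galactose per antenna. Free egg glycans often have one core GlcNAc, so Hex5HexNAc3dHex2 fits two Lewis x antennae, and one or two more hexoses suggest caps. Extra mannose or different branching could also explain them.
3. Digest aliquots with a β1-4-specific galactosidase beside inactive-enzyme controls. Trust a negative only if that enzyme cleaves a known glycan with galactose linked β1-4 to galactose. The *Streptococcus pneumoniae* enzyme may do so, but you need to test it.
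4. Treat resistant peaks with fucosidase, then galactosidase. Losses of 146 and then 162 Da support uncapped, fucosylated antennae. Include your four mobile peaks, since bovine enzyme sensitivity also fits β1-3 linkage.
5. Run MS/MS on remaining peaks and partial products. A Hex2HexNAc1dHex1 antenna fragment supports a cap without establishing its linkage.
6. If you have a cap-validated enzyme, apply it first, then fucosidase, then galactosidase again, checking each loss. Otherwise, use authentic standards, or methylation analysis and NMR.

Report "present" on linkage-specific digestion or independent structural evidence. Report "absent" only when composition, structural analysis, or digests validated on both capped and fucosylated antennae exclude it. The resistances are qualitative observations, so they cannot predict how many of your five are capped.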